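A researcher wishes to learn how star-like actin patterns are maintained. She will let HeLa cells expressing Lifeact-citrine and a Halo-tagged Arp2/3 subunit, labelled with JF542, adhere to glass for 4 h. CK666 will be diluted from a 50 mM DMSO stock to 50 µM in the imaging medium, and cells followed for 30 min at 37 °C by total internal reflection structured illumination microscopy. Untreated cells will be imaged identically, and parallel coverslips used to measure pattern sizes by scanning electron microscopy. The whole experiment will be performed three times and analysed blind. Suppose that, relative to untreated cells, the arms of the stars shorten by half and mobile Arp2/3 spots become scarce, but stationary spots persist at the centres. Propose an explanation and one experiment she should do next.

I'll picture the cell after four hours on glass, with its basal cortex continually building and dismantling filaments. CK666 arrives and enters within minutes. It holds free Arp2/3 in an inactive conformation, but does little to complexes already built into branch junctions. New branching falls while capping, severing and depolymerization continue. Thirty minutes covers many rounds of cortical turnover, so structures needing fresh filaments should shrink.

The cell also receives 0.1% DMSO, which the untreated cells lack. Could that halve the arms and remove one class of Arp2/3 spot? It is very unlikely at that concentration over half an hour, although I would include vehicle next time. Meanwhile, the cell is being illuminated repeatedly, and dim mobile spots could fade before bright centres. But the controls receive the same light and keep their spots, so bleaching is a poor explanation too.

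Could the cell lift its cortex out of the evanescent field? Some edge retraction is plausible, but selectively hiding arms would require lifting around each star while its centre stayed in view. I think real shortening is likelier, and her electron micrographs offer a check independent of that field.

My explanation is that stars need continuing Arp2/3 nucleation to maintain their arms. Mobile spots probably represent recently activated complexes travelling with growing filaments, so they disappear as turnover outpaces replacement. Central spots are either long-lived branch junctions or complexes held by an anchor, and their persistence need not mean that they are active. I would next do a CK666 washout, following the same stars alongside vehicle-treated cells given the same medium exchange. If the centres are lasting organizers, mobile spots should reappear there within minutes, followed by arm regrowth. If stars instead form at new sites while the old centres stay inert, those centres are probably remnants.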